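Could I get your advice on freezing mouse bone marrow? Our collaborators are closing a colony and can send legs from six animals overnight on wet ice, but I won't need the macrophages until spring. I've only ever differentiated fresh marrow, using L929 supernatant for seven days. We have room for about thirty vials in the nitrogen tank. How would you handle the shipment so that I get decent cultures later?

Isolate the marrow the day it arrives, freeze it undifferentiated, and make macrophages in spring. Marrow tolerates a night on ice well, and frozen cells differentiate reliably with L929 supernatant.

Ask your collaborators to send intact femurs and tibias, with skin and most muscle removed, in cold medium with antibiotics, one labelled tube per mouse. They should ship early in the week and make sure the bones cannot freeze.

On arrival, dip the bones briefly in 70% ethanol, rinse, and flush with cold medium. Pass the cells through a 70 µm strainer, spin at 300 g for five minutes and count nucleated cells. Red cell lysis is unnecessary. Expect roughly 30 to 60 million per mouse, so five vials each at 6 to 12 million will fill your thirty spaces. Keep the animals separate to preserve biological replicates. Freeze in 1 mL of cold 90% FBS with 10% DMSO per vial, using a controlled cooling container at -80 °C overnight, and transfer to nitrogen the next day.

In spring, thaw quickly at 37 °C, dilute gradually into 10 mL of warm medium and spin out the DMSO. Plate each vial in one or two 10 cm non-treated dishes with your usual L929 concentration. Feed on day three or four by adding medium, since many progenitors are still floating. Considerable early death is normal because granulocytes survive freezing poorly, and cultures may need an extra day or two. Use frozen marrow for your controls too.

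Freezing day-seven macrophages is an alternative if you need cells within a couple of days of thawing, but you get fewer per vial. Recombinant M-CSF at about 25 ng/mL is a good fallback if your L929 batch proves weak.

Test one vial after a week in nitrogen, checking yield and F4/80 and CD11b staining, ideally while your collaborators still have animals.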